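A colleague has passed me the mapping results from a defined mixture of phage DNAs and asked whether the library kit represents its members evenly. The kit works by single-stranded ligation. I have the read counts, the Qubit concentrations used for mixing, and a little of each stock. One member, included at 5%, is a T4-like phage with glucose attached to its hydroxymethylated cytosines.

Ordinarily I would divide observed share by intended share and call any departure kit bias, but that would charge the kit for an error made during mixing. The Qubit dye seems to miss about two thirds of DNA modified this way, so my colleague probably added triple the intended amount.

I would expect near disappearance after multiple displacement amplification. Ligation captures this DNA reasonably well, so two to three and a half times the intended share would be unsurprising.

I therefore need a better baseline. I will clean up the leftover stocks, measure each by absorbance and dye, and take the ratio of those concentrations. Each ratio divided by the typical unmodified ratio gives a multiplier for that genome's Qubit mass. Then I rescale the products to total 100%. A multiplier of 3 turns 5% into 15 / 110, or about 14%.

Counts near that figure would point to quantification. Dye interference is only inferred, though, and modest kit bias could hide underneath. Absorbance-balanced pools holding either this genome or a less modified counterpart would let me check.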